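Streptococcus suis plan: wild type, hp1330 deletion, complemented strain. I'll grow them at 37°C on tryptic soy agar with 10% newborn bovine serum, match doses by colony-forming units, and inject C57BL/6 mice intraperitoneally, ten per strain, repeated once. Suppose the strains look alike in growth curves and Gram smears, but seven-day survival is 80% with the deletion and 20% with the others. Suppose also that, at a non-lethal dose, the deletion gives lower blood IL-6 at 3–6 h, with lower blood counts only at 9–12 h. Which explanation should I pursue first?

I'll follow the bacteria from the plate. They are harvested from serum agar in a mixture of growth states, wait in diluent, and then land in a warm peritoneum containing complement and macrophages. If the mutant tolerated the wait poorly, or formed chains of a different length, equal nominal doses could hide unequal numbers of live cells. But the smears and growth curves look alike, doses are matched by viable counts, and early blood counts are similar. A dosing difference large enough to move survival from 20% to 80% should have shown up there. Complementation also ties the effect to the gene.

Over the first few hours, the bacteria enter the blood and meet phagocytes while host receptors sample their surfaces. Could the mutant simply be killed faster, perhaps through a capsule defect that a Gram smear would miss? Then I would expect its counts to fall before or alongside IL-6. Instead, at 3 to 6 hours, similar numbers are circulating and provoking less IL-6. Blood could conceal a smaller population in the peritoneum or spleen, but that requires a sizeable local deficit that leaves bacteraemia untouched, which is less likely.

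Only at 9 to 12 hours does the mutant fall behind. That could reflect a separate survival defect or a consequence of the altered host response, but it cannot cause the earlier cytokine difference. I am extrapolating from a non-lethal dose, although excessive early inflammation is a well-established route to death in this infection.

I would first pursue the explanation that HP1330 promotes the early inflammatory response, directly or by altering the bacterial surface, and that the deletion spares mice by provoking less of it. I would compare macrophage cytokine responses to equal numbers of the three strains, both live and killed, and check early peritoneal and spleen counts. Faster clearance remains a possible secondary contributor.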